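In interferon-receptor-deficient mice infected with dengue-2, some Fc-silenced neutralizing antibodies that fail against infection enhanced by one mouse immune serum protect against infection enhanced by at least one human immune serum. Eliminating candidates on mouse serum alone can therefore discard antibodies that work against another serum.

Species differences in the enhancing antibodies are a possible but unproven explanation. The human serum, at its particular dose, could simply be an easier challenge. Even a weak neutralizer protects against it.

1. By default, treat failure against one serum as provisional. Rank candidates by both neutralization and suppression of that serum's enhancement in culture. Suppression tracks protection better than avidity does, but its advantage over neutralization for ranking is unproven.

2. For a workable suppression assay, incubate virus (MOI 0.1) with serum at its peak enhancing dilution for 30–45 minutes at 37°C. Add the candidate in twofold dilutions from 2,000 ng/mL for another 30–45 minutes, then infect K562 cells, wash after 2 hours and read infection at 48 hours. Infection below about half the serum-only level at 1,000 ng/mL provisionally predicts protection against that serum, although this cutoff is not validated for rejecting candidates.

3. Before eliminating a candidate, titrate your mouse serum and two or three human sera on K562 cells. Ideally, all are against one serotype, different from your virus's. Test the candidate alongside a strong one and a nonbinding control at 1,000 ng/mL, at each serum's peak dilution and threefold either side. If it passes anywhere the control fails, keep it, and first try screening with several sera, including human ones, at matched enhancing strength. If it fails throughout while the strong candidate passes, give it low priority.

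4. Confirm retained candidates in mice. One workable schedule gives AG129 mice 25 µL of mouse dengue-1-immune or 200 µL of human dengue-4-immune serum intraperitoneally. They receive an otherwise sublethal 10^5 PFU of dengue-2 strain D2S10 24 hours later, then 20 µg of antibody 24 hours after infection, both intravenously. These serum doses are not known to be equally severe. Include nonimmune-serum and nonbinding-antibody controls.

In culture, most neutralizing candidates suppress enhancement by human sera against several serotypes. In mice, verdicts can also change between mouse serum and a mouse monoclonal enhancer. The treatment failures disappear in lethal infection with virus alone, so that model will not expose them. With other donors or viruses, allow for a changed verdict and run the check. Which serum predicts benefit in patients is unproven, so advance candidates that protect against both, and hold those with split results in reserve.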